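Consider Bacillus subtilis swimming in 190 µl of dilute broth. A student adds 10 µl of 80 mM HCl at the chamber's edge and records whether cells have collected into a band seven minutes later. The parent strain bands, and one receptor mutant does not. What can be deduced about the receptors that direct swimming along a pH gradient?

Added acid spreads toward a concentration of stock × added volume / total volume, here 4 mM. Banding therefore depends on both gradient and background pH, and its absence cannot establish failed navigation. Complementation and salt controls leave these entangled, while buffering removes both.

To isolate the gradient, shrink the added volume toward zero while sustaining delivery. A microneedle releasing 0.4 picoliters of 100 mM HCl per minute into 270 µl adds only about 0.15 nM each minute. Film the first 10–30 seconds of escape against wild type. Because either of two redundant receptors can suffice, assign roles using combined knockouts as well as singles.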